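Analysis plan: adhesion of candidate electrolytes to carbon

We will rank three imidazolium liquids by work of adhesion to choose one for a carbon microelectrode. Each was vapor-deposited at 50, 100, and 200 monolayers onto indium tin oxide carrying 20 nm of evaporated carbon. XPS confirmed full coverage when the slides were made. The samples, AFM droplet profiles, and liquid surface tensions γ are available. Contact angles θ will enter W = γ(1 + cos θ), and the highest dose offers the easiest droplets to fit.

Droplets take shape while the accumulating liquid may be displacing the carbon, so some can end up on oxide despite the initial XPS. Openings are likely by about 200 monolayers, and possible by 100. Including them would probably understate adhesion, by an unknown amount.

We will therefore first inspect gaps and pinholes by SEM for oxide grains and retracted carbon, confirming suspect areas by AFM steps near 20 nm. We will calculate W away from coating edges, at one dose below damage for all three liquids. If none qualifies, the ranking will await lower-dose samples.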